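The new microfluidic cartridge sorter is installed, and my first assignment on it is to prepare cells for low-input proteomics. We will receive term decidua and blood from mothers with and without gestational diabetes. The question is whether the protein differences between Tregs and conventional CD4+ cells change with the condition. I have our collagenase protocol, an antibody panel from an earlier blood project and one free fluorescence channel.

I will spend that channel on CD26. A different sorter does nothing to change the fact that part of the decidual Treg population bears CD127. If I copied the old gates, I would leave those cells behind and measure the proteins of whichever Tregs remained. My tissue gate will therefore be CD25-high CD26-low at any CD127 level, while the blood can stay on CD25/CD127.

For the other fraction, I want everything CD25-low/intermediate, with a margin separating it from the Tregs. Trimming away PD-1-bright cells would look tidy, but the FOXP3-negative ones are most likely activated conventional cells. Without them, I could credit Tregs with proteins that both lineages make when activated.

Support for this is thin, and other groups' results are uneven, so I need my own check. I will run surface-stained, fixed leftovers with FOXP3 and Helios from several mothers in each group. For both Treg gates I will ask what proportion of the contents is double-positive, and what proportion of all double-positive CD4+ cells falls inside. Those two answers together will set my boundaries.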